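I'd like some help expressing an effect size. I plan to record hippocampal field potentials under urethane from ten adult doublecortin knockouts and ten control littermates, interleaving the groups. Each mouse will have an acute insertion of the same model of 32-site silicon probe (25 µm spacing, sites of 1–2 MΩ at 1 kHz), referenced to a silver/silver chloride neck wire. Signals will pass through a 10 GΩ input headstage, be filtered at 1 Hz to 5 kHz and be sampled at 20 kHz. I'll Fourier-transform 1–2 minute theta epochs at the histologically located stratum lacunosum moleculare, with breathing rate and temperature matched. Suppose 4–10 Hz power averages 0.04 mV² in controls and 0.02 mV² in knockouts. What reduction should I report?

Report a 50% reduction in 4–10 Hz power in the knockouts, from 0.04 to 0.02 mV². That is a change of about −3 dB, or a 29% reduction in root-mean-square amplitude, because amplitude scales with the square root of power.

Could a difference in electrode–tissue contact shrink the knockout signal this much? That would require electrode impedance to be a substantial fraction of the headstage's input impedance. Sites of 1–2 MΩ at 1 kHz might rise to roughly a few hundred megohms at theta frequencies, which is still only a few percent of 10 GΩ. Any small loss is also shared by both groups, since you use the same probe model and interleave the recordings, and acute insertions leave no time for a glial scar to form. The interface cannot plausibly explain a halving of power.

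Use one mean power value per mouse, with ten per group, and give the knockout-to-control ratio of 0.50 with a 95% confidence interval. Describe it as theta power in stratum lacunosum moleculare under urethane.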